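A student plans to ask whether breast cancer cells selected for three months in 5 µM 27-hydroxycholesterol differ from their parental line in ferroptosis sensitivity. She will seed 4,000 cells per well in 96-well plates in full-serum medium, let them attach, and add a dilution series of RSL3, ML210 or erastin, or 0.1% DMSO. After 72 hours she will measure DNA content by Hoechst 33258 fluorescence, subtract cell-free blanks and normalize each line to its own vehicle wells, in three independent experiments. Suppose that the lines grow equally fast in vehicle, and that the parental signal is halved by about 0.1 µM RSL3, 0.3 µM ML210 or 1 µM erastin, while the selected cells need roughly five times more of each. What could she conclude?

Hoechst fluorescence reports how much DNA remains in a well, so it approximates cell number after 72 hours of growth and death. This could mislead if one line divided more slowly, because growth rate can shift apparent drug sensitivity. Here, however, the lines grow equally fast, start at the same density in the same medium, and are each normalized to their own vehicle wells. The shift therefore reflects a real difference in drug response.

The choice of compounds shows what kind of response differs. RSL3 and ML210 are chemically distinct inhibitors of GPX4, which removes lipid hydroperoxides. Erastin acts upstream, blocking cystine import and depleting the glutathione that GPX4 needs. All three are being used at concentrations typical for inducing ferroptosis, and a similar shift across them is much more simply explained by a change in their shared death pathway than by separate off-target effects. Rescue with ferrostatin-1 would directly confirm the mode of death, while identifying the protective change would require further experiments.

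She could conclude that the cells selected in 27-hydroxycholesterol are about fivefold less sensitive to ferroptosis inducers than their parental line, with half-maximal concentrations of roughly 0.5 µM RSL3, 1.5 µM ML210 and 5 µM erastin. This resistance holds whether GPX4 is inhibited directly or its glutathione supply is restricted.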